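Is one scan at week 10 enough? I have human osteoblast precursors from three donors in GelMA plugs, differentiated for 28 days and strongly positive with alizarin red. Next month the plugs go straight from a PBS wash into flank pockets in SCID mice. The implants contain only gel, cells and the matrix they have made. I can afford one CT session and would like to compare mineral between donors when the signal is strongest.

The usual approach is to wait for mineral to accumulate, but without an osteoinductive factor your plugs may lose it instead. Expect visible mineral in weeks 1 to 3 and little or none from about week 5, so week 10 could make every donor look negative.

Book your session around week 2 and harvest by week 3. If you must keep week 10, add BMP-2 at implantation. Evidence for the window is sparse and no peak week is established, so check a few pilot implants weekly through week 5 if you can.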